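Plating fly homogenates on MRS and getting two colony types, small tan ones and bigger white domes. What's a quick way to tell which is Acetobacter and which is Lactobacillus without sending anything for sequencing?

Do a catalase test. The small tan colonies are probably Acetobacter and the white domes Lactobacillus, most likely L. plantarum. Smear a little of each on a slide with a plastic loop or toothpick and add a drop of 3% hydrogen peroxide. Acetobacter usually bubbles within seconds, while lactobacilli don't. Use fresh colonies, and check the peroxide on a little baker's yeast.

Look at the white ones under a microscope too, because yeasts also make white domes on MRS. They are catalase positive and much larger, with oval, budding cells. A Gram stain settles most doubtful cases, as Acetobacter gives short Gram-negative rods and lactobacilli give Gram-positive rods. Without stains, stir a colony into 3% KOH for up to a minute and lift the loop. A slimy string means Gram-negative.

If results disagree, restreak for purity and incubate duplicate plates at 30°C for two to three days, one in air and one anaerobically. Acetobacter needs oxygen, whereas lactobacilli grow well without it.

Once several colonies of each type agree, you can count by appearance, reading plates at the same age each time. These tests give a presumptive group, so use specific PCR or MALDI-TOF if you need species names.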